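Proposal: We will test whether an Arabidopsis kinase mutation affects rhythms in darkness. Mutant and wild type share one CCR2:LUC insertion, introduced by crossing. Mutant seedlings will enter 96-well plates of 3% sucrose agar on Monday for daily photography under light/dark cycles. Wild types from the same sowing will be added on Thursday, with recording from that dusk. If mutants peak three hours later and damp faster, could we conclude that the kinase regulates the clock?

Review: Most readers would worry about reporter insertion site, but your shared insertion settles that. My concern is that the groups live differently just before they are compared. Surroundings establish physiological states that do not vanish when a common test begins. Acinetobacter from still and shaken cultures forms different amounts of biofilm even after dilution to the same density, probably because of signals accumulated earlier.

Here the two histories are wells and growth plates, and they coincide exactly with genotype. Handling could push the mutants towards the very phenotype you propose, leading you to assign a clock function to an irrelevant kinase.

Seedlings given extra light/dark cycles in these wells show progressively greater damping, more failed fits and about an hour of delay per cycle. The cause is unknown, and confinement has not been clearly separated from age, so a shared sowing date is no guarantee. Take your photographs on the growth plates. Transfer both genotypes together at about six days old, late in the light period, and begin recording that evening. Fit an identical window of at least three cycles. Report failures by genotype, and include each as a relative amplitude error of 1 so that the weakest seedlings remain in the comparison.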